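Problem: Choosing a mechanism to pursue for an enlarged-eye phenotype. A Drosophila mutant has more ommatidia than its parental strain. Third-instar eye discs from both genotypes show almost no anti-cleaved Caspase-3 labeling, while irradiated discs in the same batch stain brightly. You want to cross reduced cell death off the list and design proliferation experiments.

Remedy: Keep reduced death as a candidate. Caspase-3 staining can miss normal apoptosis while detecting induced death, so the irradiated discs do not establish baseline sensitivity. Stain both genotypes with anti-cleaved Dcp-1 (Asp216, 1:200) and phalloidin. At fixed settings and threshold, compare the fraction of positive pixels anterior to the morphogenetic furrow, where a band of progenitors may be dying. Evidence is thin and labs differ on whether this band appears, so check your parental strain. If both markers are blank, pursue proliferation, but record death as undetected without excluding it.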